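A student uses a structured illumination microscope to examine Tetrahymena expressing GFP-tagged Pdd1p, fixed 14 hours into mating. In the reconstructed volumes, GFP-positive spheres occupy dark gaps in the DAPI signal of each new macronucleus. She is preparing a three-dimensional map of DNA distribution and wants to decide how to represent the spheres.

**Should she draw them as DNA-poor?**

No. These bodies stain strongly with anti-DNA antibody, so they probably concentrate DNA that binds DAPI poorly. Better resolution cannot repair a staining bias.

**Would another dye settle it?**

Not alone. The mechanism is unknown, so other dyes might fail similarly.

**What should she do?**

She should stain with an antibody against double-stranded DNA, verify DNase sensitivity, and divide background-corrected intensity in GFP-defined spheres by that in nucleoplasm. A ratio above 1, supported by in situ hybridization for eliminated DNA, suggests enrichment without establishing absolute concentration.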